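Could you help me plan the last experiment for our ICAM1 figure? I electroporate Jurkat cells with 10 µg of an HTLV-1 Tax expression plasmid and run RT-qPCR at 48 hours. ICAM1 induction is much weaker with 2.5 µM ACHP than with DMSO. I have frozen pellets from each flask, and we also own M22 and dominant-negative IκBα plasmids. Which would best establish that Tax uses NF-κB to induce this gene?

Start with the pellets. NF-κB sustains Tax protein in T cells, so ACHP may have removed the inducer itself, whatever promoter drives it. M22 and dominant-negative IκBα can also leave you short of Tax, so their agreement would not settle the question. Reports are mixed, which makes checking your own Jurkats essential.

1. Blot Tax within the linear range and measure its mRNA alongside. Protein can fall while mRNA holds. If protein holds too, this confound is absent.
2. If it falls, electroporate untreated cells with 10, 5, 2.5, 1 and 0 µg of Tax plasmid, made up to 10 µg with empty vector. Go lower if needed to bracket the treated samples.
3. Plot ICAM1 fold change against measured Tax protein.
4. At each treated sample's Tax level, compute (observed fold change − 1) / (expected fold change − 1), provided expected induction is clearly above baseline.

A result far below one supports a role for NF-κB beyond maintaining Tax. A result around one means that Tax loss could suffice.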